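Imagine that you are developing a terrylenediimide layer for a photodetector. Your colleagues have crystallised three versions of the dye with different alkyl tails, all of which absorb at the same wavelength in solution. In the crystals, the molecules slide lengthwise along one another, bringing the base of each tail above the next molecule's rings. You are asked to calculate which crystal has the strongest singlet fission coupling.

A coupling depends on the atoms between two molecules, including atoms that leave their colour unchanged. In perylenediimides, tails over a neighbour's core can shift it up or down by as much as twofold. Hydrogen and methyl caps both erase that contact, so they can agree and still misrank crystals.

Keep your tails through the contacting atoms, at least to ethyl, positioned as in the crystal. The evidence comes only from perylenediimide calculations, so test this dye yourself. Compare capped and full-tail couplings at an affordable level, and lengthen the caps until they agree.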